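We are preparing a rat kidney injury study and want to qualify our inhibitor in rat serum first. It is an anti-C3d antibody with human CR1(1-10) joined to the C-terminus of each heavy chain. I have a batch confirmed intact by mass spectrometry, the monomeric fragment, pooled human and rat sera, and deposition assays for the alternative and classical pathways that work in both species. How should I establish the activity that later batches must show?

Build one rat benchmark for the alternative pathway and another for the classical. It is tempting to require double the monomer's activity because there are two fragments. In human serum, however, that holds only for the classical pathway. Alternative-pathway potency is around 6 to 12 times the monomer's, probably because both fragments can hold on to closely spaced C3b. Those numbers cannot be assumed for rat complement, so you must measure the gain there.

Start by running your intact batch beside the monomer in all four combinations of species and pathway. Within each, share the plate, match the serum dilution and its correction, and dilute far enough to see full and absent inhibition. Using molarities of intact protein, take R = monomer IC50 ÷ fusion IC50. An R/2 well above one indicates more than additivity.

Use the human results as a system check. Your attachment geometry is the most effective one for this family, and reasonable working bounds are 4 to 15 for the alternative pathway and 1 to 3 for the classical. These are estimates with room for assay noise.

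Next, repeat the rat assays independently, adding verified batches as they arrive. Set each pathway's bounds at its mean log R plus or minus three standard deviations.

If rat serum shows the extra gain, a later batch whose alternative R falls to about 1 to 3 should be examined for clipping, however good its classical result. If rat serum shows none, keep the human assay as your bivalency check. A drop in both pathways suggests inactivation or less protein than you think. Unexpectedly high ratios suggest deteriorated monomer, aggregates or a concentration mistake.

Back this up with hemolysis. The two-site explanation is unproven, and you can probe it with a one-fragment fusion and an untargeted two-fragment Fc fusion. The bare antibody should do nothing. Measure binding to rat C3d separately, because strong inhibition does not show that the antibody finds its target.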